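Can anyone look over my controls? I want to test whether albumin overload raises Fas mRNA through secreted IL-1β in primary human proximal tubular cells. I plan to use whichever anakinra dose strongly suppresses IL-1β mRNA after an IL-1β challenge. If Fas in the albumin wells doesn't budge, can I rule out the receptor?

Not yet. In your cells, anakinra can reduce that marker by around 90% while IL-1β still induces Fas almost fully, likely because Fas needs so little cytokine.

Pick the dose on Fas instead. Run an IL-1β dilution curve, and choose an amount that maximizes Fas and generously covers your albumin cultures' exposure. Test it with and without increasing, nontoxic anakinra, plus vehicle and drug-only wells. Higher doses aren't proven to succeed. Use one that brings Fas near baseline, and if you can't find one, call a negative albumin result inconclusive.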